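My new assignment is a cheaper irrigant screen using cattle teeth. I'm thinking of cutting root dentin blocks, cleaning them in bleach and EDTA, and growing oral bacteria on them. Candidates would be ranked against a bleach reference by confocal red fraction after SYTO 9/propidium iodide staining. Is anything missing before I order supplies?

Human root dentin stains red after bleach and EDTA even without bacteria, making killing look greater. That isn't established for cattle, but I'll plan as though it carries over. Cleaning will be saline, sonicated 17% EDTA and ultrapure water instead.

My reference group still meets bleach and could gain an unfair lead. I'll try excluding background measured on uninfected blocks, with colony counts deciding any ranking I can't disentangle. I'm ordering enough teeth to run identically imaged, uninfected blocks through the reference and every candidate.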